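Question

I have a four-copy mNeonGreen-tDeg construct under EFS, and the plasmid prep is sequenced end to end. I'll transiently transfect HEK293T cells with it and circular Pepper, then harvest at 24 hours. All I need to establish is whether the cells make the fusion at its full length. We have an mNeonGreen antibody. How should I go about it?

Best answer

People usually fear that tandem repeats have recombined during cloning, but your sequencing excludes that.

What catches my eye is a plentifully expressed protein whose level is supposed to be controlled by disposal. Such proteins can linger when they ought to be cleared. Indeed, EFS leaves tDeg reporters bright without Pepper in these cells, probably by outrunning degradation, and cuts activation to about twofold from UbC's tenfold.

That misleads only if you interpret the amount of protein as evidence of Pepper binding. You are asking about length, and a full-length chain is the same size whether it survived through protection or surplus.

Keep EFS and run an ordinary Western blot. Lyse with protease inhibitors, load a denaturing gel beside a ladder and untransfected lysate, and probe for mNeonGreen. Look for a transfection-specific band at the calculated mass, somewhat above 100 kDa.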